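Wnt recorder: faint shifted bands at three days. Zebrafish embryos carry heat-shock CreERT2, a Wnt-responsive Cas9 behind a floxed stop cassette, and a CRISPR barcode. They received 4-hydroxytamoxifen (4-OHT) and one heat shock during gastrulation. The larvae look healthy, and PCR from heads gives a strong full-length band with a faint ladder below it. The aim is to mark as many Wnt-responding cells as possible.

Switch to many short pulses. Each shock probably supplies CreERT2 too briefly to recombine many cells, so even three widely spaced shocks add little.

Shock at 8 hours post-fertilization (37°C, 35 minutes), then incubate overnight in 10 µM 4-OHT. At 24 hours, place embryos singly in PCR tubes with 100 µl of that solution. Run 16 thermocycler cycles of 25 minutes at 37°C and 45 at 28.5°C, lid unheated, refreshing the drug after cycle four.

Expect roughly four-fifths edited, with larger deletions but similar survival. Evidence is limited, so compare with single-shock siblings.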